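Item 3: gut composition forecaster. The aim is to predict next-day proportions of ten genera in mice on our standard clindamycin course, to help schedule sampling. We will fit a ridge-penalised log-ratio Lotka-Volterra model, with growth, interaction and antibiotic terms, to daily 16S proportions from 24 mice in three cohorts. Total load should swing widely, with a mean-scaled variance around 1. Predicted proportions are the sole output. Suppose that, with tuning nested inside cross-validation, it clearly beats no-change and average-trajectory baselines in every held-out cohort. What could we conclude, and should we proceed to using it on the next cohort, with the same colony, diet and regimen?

Daily 16S data record each genus's share of the reads, and what you want to forecast is tomorrow's value of that same share. Getting from a good validation score to a useful scheduling tool requires that the score be honestly earned, that it reflect more than trivial predictability, and that the next cohort resemble those tested.

The swing in total load looks like the obvious difficulty. Lotka-Volterra interactions depend on absolute abundances, and a version written in proportions approximates them best when load is nearly constant, which yours will not be. The fitted terms therefore need not correspond to real growth, competition or drug susceptibility. But you are not reporting those terms. Whatever the missing load information costs in predicting proportions is already included in the held-out error, since those mice underwent the same swings. Adding qPCR would serve a different question. Likewise, amplification bias separates read shares from cell shares, but both your forecast and its target are read shares.

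Could the score be flattering? Successive samples from a mouse are correlated, and cage mates share microbes, but holding out whole cohorts keeps those relatives together. Nesting the tuning prevents the ridge penalty from being chosen on the test data. Beating no-change shows that the model offers more than persistence, and beating the average trajectory shows that it offers more than the usual clindamycin timetable. Doing so clearly in every cohort means that one lucky batch is not carrying the result.

That leaves transfer. Three cohorts give only a rough estimate of how performance varies, so the next could be somewhat worse. However, a new cohort with the same colony, diet and regimen is precisely the use your validation rehearsed, and the consequence of a miss is a less well-timed sample.

On the result you describe, you could conclude that the model predicts next-day proportions of these ten genera better than either baseline under your standard conditions, with no claim about mechanisms or absolute abundance. Go ahead and use it to schedule the next cohort.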